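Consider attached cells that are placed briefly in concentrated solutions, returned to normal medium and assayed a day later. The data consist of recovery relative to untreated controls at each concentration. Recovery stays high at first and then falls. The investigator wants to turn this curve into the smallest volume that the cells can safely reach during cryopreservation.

Water leaves a cell until internal and external osmolalities balance. With a fixed amount of internal solute, osmotically active volume times osmolality is constant, so quadrupling osmolality leaves a quarter of that volume.

Yet every addition that lowers volume also changes the bath's composition. Along a single series the two move together, and no curve fit can separate their effects. Separating them requires holding osmolality fixed while changing the solute.

It follows that you should prepare sucrose and NaCl at the same measured osmolalities, apply identical exposures and washes, and calculate D = recovery in NaCl − recovery in sucrose at each level. Pure shrinkage injury predicts that D is zero within error. Ionic injury predicts a negative D, which is why sugar alone seems attractive. In endothelial monolayers, however, D can be positive at nominally matched levels. That result is not universal across laboratories, so establish the sign in your system.

A usable limit must satisfy both curves. Choose an osmolality below both onsets of damage, calculate relative active volume as isotonic osmolality over that value, and confirm it with your actual cryoprotectant.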